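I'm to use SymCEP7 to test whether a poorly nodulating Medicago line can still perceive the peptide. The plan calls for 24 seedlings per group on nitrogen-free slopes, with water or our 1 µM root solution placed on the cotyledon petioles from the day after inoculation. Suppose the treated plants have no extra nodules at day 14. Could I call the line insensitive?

I'd be interpreting a failure to respond to a dose validated by another route. Bypassing the tissues that normally slow and limit entry can change both the effective amount and the right moment to give it. Here the petioles offer a way around the endodermis, probably exposing CRA2 to much more peptide. Even wild-type plants shouldn't gain nodules under this plan, so I could end up chasing a perception defect that doesn't exist.

On petioles, 1 µM reduces and delays nodulation, and 100 nM has no detectable effect. Promotion needs 10 pM to 10 nM. And although shoots don't require the roots' 48-hour pretreatment, thin evidence says the day after inoculation is too late. I'll start 10 nM at inoculation, with wild type and the receptor mutant alongside. If wild type responds and my line doesn't, I'll try lower doses and check shoot miR2111 precursor induction at 48 hours before calling it insensitive.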